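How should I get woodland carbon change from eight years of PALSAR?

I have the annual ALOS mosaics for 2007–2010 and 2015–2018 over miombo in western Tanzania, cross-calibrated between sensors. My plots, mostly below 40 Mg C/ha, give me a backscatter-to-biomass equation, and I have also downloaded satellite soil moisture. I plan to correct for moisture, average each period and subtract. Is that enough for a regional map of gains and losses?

Best answer: You may end up with stripes. Mosaics join paths imaged on different dates, and a 0.5 dB offset mimics 1.5% annual backscatter change over eight years. These offsets can follow soil moisture only weakly, probably partly because the provider has already adjusted them. Regression may leave them behind, and averaging only dilutes them.

Let the change maps identify the troublesome acquisitions. At one hectare, in linear power, compute 100 × (late − early)/(early × years elapsed) for all 16 early–late pairs.

Within windows 240 km across track by 90 km along, split each map by days between acquisitions. Calculate each segment's lower and upper quartiles, plus the fraction of wooded pixels (above 10 Mg C/ha) exceeding the all-pair median. Flag segments with any statistic outside its 10th–90th percentiles across that window's segments and pairs.

Slide the window by thirds, masking areas from a pair when most of their windows flag them. Average each period's backscatter and dates, weighting years by their surviving pairs. Convert to biomass, subtract and divide by each pixel's interval. Finally, check that seams fade while known clearings remain.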